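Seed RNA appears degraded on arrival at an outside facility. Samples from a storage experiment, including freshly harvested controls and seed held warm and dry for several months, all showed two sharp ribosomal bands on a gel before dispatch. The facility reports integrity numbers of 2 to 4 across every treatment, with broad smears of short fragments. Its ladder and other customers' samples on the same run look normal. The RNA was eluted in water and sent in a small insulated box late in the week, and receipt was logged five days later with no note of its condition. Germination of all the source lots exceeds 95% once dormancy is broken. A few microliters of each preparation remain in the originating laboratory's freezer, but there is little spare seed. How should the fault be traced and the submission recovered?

The RNA most likely degraded during five days in transit, since even the fresh controls failed and the facility's run was normal.

1. Run 1 µL of several retained preparations on a local Bioanalyzer or TapeStation. Intact RNA implicates shipping or receipt, while smears suggest RNase in the preparations.
2. Incubate a little at 37 °C for two hours. Degradation reveals RNase carryover, calling for column cleanup.
3. If the RNA is intact, request low-input libraries for all samples, often feasible from 10 to 100 ng. Extract the spare seed only if that fails.
4. Ship overnight on Monday with about 5 kg of dry ice, and have its condition confirmed on arrival. If delays are likely, dry the RNA in stabilization tubes.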